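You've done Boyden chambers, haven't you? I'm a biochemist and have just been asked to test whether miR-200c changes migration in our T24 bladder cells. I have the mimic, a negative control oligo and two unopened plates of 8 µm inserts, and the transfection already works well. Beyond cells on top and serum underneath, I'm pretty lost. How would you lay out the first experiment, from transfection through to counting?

I haven't run one myself, but here's a standard starting layout.

1. Transfect mimic and control, wait 48 hours, and serum-starve for the final night.
2. Detach, neutralize the trypsin, wash and resuspend serum-free.
3. Seed 20,000 cells in 200 µL per uncoated 24-well insert, over 600 µL of 10% FBS medium, avoiding bubbles. Run triplicates plus no-serum controls, and a 200,000-cell set alongside. miR-200c can raise E-cadherin, so a drop only in crowded inserts may reflect cells sticking together.
4. Plate leftovers to check viability, growth and ZEB1 knockdown.
5. After about 8 hours, check the tops for clumps, swab them, fix in methanol for 10 minutes, stain with 0.1% crystal violet for 20, and rinse.
6. Count five preset fields per insert, blinded, keeping densities separate.

Expect fewer cells with the mimic. If controls are too crowded to count, shorten the incubation. If counts are low, count whole membranes and add inserts before trying 12 to 16 hours. Use three independent transfections as your n.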